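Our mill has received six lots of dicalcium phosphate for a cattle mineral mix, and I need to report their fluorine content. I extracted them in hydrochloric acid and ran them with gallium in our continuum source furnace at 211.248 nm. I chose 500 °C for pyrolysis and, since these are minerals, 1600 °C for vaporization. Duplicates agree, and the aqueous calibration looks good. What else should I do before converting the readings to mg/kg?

In mineral extracts, the GaF signal develops fully at a lower temperature than its interferences do. Given excess gallium and modifiers, 1200–1300 °C is enough. By 1600 °C, otherwise harmless calcium can lower recovery by around 20%, probably by binding fluorine as CaF, and phosphate's false contribution can roughly double. Duplicates share both errors, and you cannot assume that they cancel.

Rerun the lots before reporting. Step an extract and a standard through 1000–1600 °C, then choose a setting slightly hotter than the signal peak, probably 1300 °C. The error sizes are only loosely established, so measure a fluoride standard alone, with your calcium level and with your phosphate level.

Bring the extracts to about 0.1 mg/L fluoride. Unless that means diluting many thousandfold, add a 0.1 mg/L spike at equal dilution and use integrated absorbances in c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). Lingering phosphate structure calls for more dilution, because spiking cannot correct overlap. Finally, multiply by the dilution factor and extract volume in liters, and divide by sample mass in kilograms.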